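What else does a preparative treatment remove? Microscopists use protease to let antibodies into schistosome larvae. It often abolishes tubulin staining of nerves, probably by digesting the antibody's binding sites, yet excretory cilia stay bright and the specimen looks well stained.

Biochemists use EDTA to pull part of ATP synthase off cyanobacterial membranes and speed NADPH production. The light-collecting antennae come off too, hiding much of the gain in dim light. Both treatments do their job while taking something the measurement needs.

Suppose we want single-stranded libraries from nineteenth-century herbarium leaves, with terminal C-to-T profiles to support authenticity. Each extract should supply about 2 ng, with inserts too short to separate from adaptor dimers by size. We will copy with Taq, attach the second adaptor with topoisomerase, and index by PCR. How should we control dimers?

The tempting method destroys dimers through a uracil in the adaptor, using uracil-DNA glycosylase (UDG) and APE 1. Like the protease, UDG has a second target: the leaf's deaminated cytosines, which are also uracils. Unlike antennae, these cannot be added back.

In ancient extracts prepared this way, digestion erases the 3′ C-to-T rise even after copying. Yield, mapping rate and, inexplicably, 5′ damage stay as reassuring as the cilia. Suspect the same understatement in leaves.

1. Order a short, HPLC-purified, 5′-phosphorylated first adaptor with a dSpacer, a stable abasic analogue, instead of uracil.
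2. Leave out both enzymes. Fill in at 72°C for five minutes, then amplify with a uracil-tolerant polymerase.
3. Run a blank and an input dilution series, since dSpacer suppresses dimers less well at very low input.
4. Compare one extract with and without digestion. The undigested library should show C-to-T rising at both ends.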